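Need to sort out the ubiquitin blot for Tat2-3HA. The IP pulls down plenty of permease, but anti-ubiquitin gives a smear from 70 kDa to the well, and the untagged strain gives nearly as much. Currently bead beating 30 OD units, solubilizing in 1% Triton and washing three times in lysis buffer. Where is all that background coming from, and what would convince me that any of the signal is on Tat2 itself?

Most of that smear is probably other ubiquitinated proteins sticking to the beads, since it appears without the tag. Triton also leaves Tat2 associated with its neighbours, so I'd switch to a denaturing IP.

1. Harvest into 10% TCA, bead beat, wash the pellet with acetone and dissolve in buffered 1% SDS, 6 M urea and 10 mM fresh NEM. Warm to 37°C, as boiling aggregates permeases.
2. Dilute tenfold into 1% Triton buffer with NEM and protease inhibitors, spin hard and preclear.
3. Bind to a minimal amount of magnetic anti-HA beads for 2 hours.
4. Wash five times in RIPA, twice with 500 mM NaCl, and change tubes before eluting.

Run a no-lysate IP too. A smear there means antibody background, which a directly conjugated anti-ubiquitin should fix.

I'd be convinced by a ladder starting just above unmodified Tat2 that survives denaturation, is absent from the untagged strain and weakens in an rsp5 mutant at equal Tat2 loading.

If it stays dirty, reverse the experiment: express His-tagged ubiquitin, purify on nickel in 6 M guanidine and blot for HA, with a control lacking His-ubiquitin.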